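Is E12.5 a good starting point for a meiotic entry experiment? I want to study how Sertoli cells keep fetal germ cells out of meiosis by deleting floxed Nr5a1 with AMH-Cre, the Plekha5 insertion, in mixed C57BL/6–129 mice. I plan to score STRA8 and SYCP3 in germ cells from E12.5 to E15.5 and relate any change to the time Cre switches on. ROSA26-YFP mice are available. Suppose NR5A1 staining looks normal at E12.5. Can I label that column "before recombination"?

An NR5A1 signal arises whenever a cell contains enough of the protein, whatever has happened to its DNA. A YFP signal arises after Cre has removed a stop cassette from the reporter. Reporter activation, target excision and protein loss are separate events, so the two stains can give different dates.

They do in your system. With that transgene on that background, essentially all Sertoli cells are YFP-positive by E12.5, sooner than expected for the line, while NR5A1 is still present. It is undetectable at E13.5. A normal-looking stain therefore cannot justify your column heading, and you could end up timing the germ cell response from a stage when Cre was already active. Labs differ in their results on this, so test your own animals as follows.

1. Collect E12.5 and E14.5 testes carrying Cre, the reporter and wild-type Nr5a1. Immunostain for YFP and compare the proportion of Sertoli cells labeled. This matters most, since any labeled fraction at E12.5 shows that Cre has already acted.

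2. If E12.5 is labeled and you still need the switch-on time, try collecting earlier. Dating onset takes a negative stage before a positive one. E11.5 is somewhere to start, but check whether it is negative and adjust accordingly. Expect Sertoli cells to be hard to locate, because they are only starting to differentiate and cords have not formed.

3. Co-stain for NR5A1 and YFP in floxed testes at E12.5 and E13.5, with Cre-positive, wild-type Nr5a1 testes alongside. Read the Sertoli cells, since Leydig and rete testis cells stay positive.

If your real question is what germ cells do once Sertoli cells lack NR5A1, exact onset matters little. Align STRA8 and SYCP3 to the protein loss you confirm, and head the first column simply "E12.5" unless your reporter shows that it precedes recombination.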